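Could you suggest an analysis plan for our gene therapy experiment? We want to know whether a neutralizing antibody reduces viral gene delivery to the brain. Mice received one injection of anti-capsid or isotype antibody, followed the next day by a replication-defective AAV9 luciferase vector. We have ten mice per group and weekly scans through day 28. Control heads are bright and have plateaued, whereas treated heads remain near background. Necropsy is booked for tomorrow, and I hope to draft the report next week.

Most people would start by comparing day-28 brain signal between groups, and that is the right approach here.

I would hesitate if you were claiming that one dose had controlled a replicating neurotropic infection. In that setting, virus can persist at the inoculation site behind clear brain scans, rebound two to three weeks after dosing, and kill even immunocompetent mice more than two months after infection. Those experiments need months of follow-up for each dosing time. Experience differs across labs, so you would need to check that in your own model.

Your vector is replication-defective. Particles that escape neutralization cannot multiply as antibody levels fall, so there is no smoldering infection to wait for. Keep tomorrow's booking and work through these steps.

1. Confirm that both groups had the same luciferin dose and interval before imaging, and that no images are saturated.

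2. Draw an identical head region on every image, with group labels hidden, and export total photon flux. Establish background from mice without vector or from baseline scans.

3. Plot each animal's time course, using day 28 as the main endpoint. Count each mouse once in that comparison.

4. Compare log-transformed flux with Welch's t test and report the ratio of geometric means with its confidence interval. If many treated values are indistinguishable from background, use a rank test and describe the reduction as a lower bound.

5. At necropsy, perfuse the animals and measure vector genomes in brain DNA by quantitative PCR. Head signal can include tissues outside the brain, and imaging can miss low levels of delivery.

6. Report the imaging and tissue results together, stating the antibody dose and its timing.

If the two measurements agree, you can conclude that the antibody reduced brain gene delivery under these conditions and write it up next week.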